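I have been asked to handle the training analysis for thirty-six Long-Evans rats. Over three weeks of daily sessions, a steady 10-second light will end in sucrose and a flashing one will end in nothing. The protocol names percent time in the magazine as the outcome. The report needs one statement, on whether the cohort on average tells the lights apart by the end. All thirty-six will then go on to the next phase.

Is time enough for this? Rats trained on the same discrimination don't all show it in the same way. One enters more often or sooner during the rewarded cue with hardly any difference in time, while another differs in time and not in entries. That would matter if I were sorting individuals into learners and nonlearners. It would also matter for a small group on positive patterning, where even the average can show learning in one measure and miss it in another. For those jobs I'd want entries, time and latency side by side.

Here I have a simple discrimination, thirty-six rats and a question about their mean. In that situation, each of the three measures picks up the learning. A few rats with little difference in time won't erase the cohort's effect, and nobody gets dropped because of a score. So the protocol's outcome will do, and these are my steps.

1. I'll fix the last three sessions as the analysis window before looking at the curves.
2. I'll check the records for stuck beams and failed sucrose deliveries.
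3. For each trial, I'll divide the seconds in the magazine during the light by 10 and multiply by 100. The window closes before sucrose arrives, so drinking doesn't count.
4. I'll average by cue within each rat and subtract flashing from steady, leaving thirty-six differences.
5. I'll plot those, test their mean against zero with a t-test, and give its 95% confidence interval.

Entries and latency can go in a descriptive table, since the software logs them anyway. A per-rat principal component would add nothing to this answer, and I have no difference between groups to explain with a separate learning test. I'm writing the script for percent time, as planned.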